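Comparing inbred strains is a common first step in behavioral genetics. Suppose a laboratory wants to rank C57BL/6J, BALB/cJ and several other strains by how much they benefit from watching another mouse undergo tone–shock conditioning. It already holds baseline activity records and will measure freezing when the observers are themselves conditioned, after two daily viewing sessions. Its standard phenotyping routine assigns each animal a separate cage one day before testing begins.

Treating all strains alike seems fair, but this routine can distort the ranking. C57BL/6J observers acquire fear less strongly when isolated from 24 hours before observation, despite the use of short isolation to heighten social motivation. BALB/cJ mice acquire little freezing socially and appear unaffected by the housing change. Separate cages can therefore shrink a real strain difference.

Observers should instead live in compatible groups of about four for two to four weeks, away from demonstrators. Each group moves intact to a clean cage the day before observation and is reunited between sessions. Animals are separated only for procedures, including roughly 15 minutes before their own conditioning.

For each strain, the benefit is the observers' percent freezing minus that of identically treated controls whose demonstrators heard only tones. In grouped C57BL/6J mice, watching may roughly double freezing during conditioning, although isolation need not remove that entire gain.

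This guidance rests on sparse evidence from young animals. Before assuming that another strain responds similarly, run observers and controls under both housing conditions and test for an interaction.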